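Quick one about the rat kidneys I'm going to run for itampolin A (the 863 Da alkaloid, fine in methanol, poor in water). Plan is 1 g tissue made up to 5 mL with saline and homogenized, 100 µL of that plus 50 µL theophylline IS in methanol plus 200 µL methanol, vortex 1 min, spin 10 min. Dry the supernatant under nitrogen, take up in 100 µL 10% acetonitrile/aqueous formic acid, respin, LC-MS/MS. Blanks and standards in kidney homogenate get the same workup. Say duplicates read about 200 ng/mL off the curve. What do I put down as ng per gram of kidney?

The step that catches my eye is taking a large, poorly water-soluble compound back up in only 10% acetonitrile. Some could stay on the tube wall, and some could already have gone down with the protein pellet. Theophylline is small and much more polar, so it wouldn't faithfully track either loss.

For that to change your number, though, the samples would have to lose a different fraction from the standards. Yours are spiked into kidney homogenate and get the same workup, so they meet the same protein, tubes and solvent. If only 60% of the drug reaches the vial, the standards also deliver about 60%, and the curve still returns the right concentration. Poor recovery would cost you sensitivity without making the result read low.

The amounts are reassuring too. At 200 ng/mL, your 100 µL aliquot holds just 20 ng, so the final solution is at most about 0.2 µg/mL, or roughly 0.23 µM. That is unlikely to reach a solubility limit in acidified 10% acetonitrile. The precipitation mix is about 70% methanol, which dissolves your compound well and denatures the proteins holding it, so reversibly bound drug from the animal should extract much like the spike. I wouldn't apply a recovery correction.

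With the standards labelled in ng per mL of homogenate, the curve also accounts for the internal standard volume, methanol, drying and reconstitution. The only factor left is the homogenization. You made 1 g up to a total of 5 mL, so each mL represents 0.2 g of kidney:

200 ng/mL × 5 mL ÷ 1 g = 1,000 ng/g.

Put down about 1,000 ng per gram of wet kidney, or 1.0 µg/g. If a piece isn't exactly 1 g, use its actual weight in the same calculation.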